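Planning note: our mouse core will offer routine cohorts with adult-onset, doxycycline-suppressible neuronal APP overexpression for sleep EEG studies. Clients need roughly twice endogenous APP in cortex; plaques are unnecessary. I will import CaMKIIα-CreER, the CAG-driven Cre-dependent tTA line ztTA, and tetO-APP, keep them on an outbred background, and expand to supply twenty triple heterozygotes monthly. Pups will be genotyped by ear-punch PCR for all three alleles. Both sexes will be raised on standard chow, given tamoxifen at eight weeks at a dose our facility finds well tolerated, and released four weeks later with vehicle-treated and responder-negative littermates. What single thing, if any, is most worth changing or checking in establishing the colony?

The product is a level of cortical protein, and three steps separate it from the genotype. Tamoxifen must activate CreER in enough neurons, the recombined ztTA allele must make enough tTA, and that tTA must drive tetO-APP strongly enough. Ear-punch PCR establishes only that the parts were inherited.

Supply is manageable. Even at one triple heterozygote in eight, twenty animals require about 160 pups monthly, although that makes a late failure expensive. Standard chow contains no doxycycline, so expression is permitted. Four weeks allows tamoxifen largely to clear and a short-lived protein such as APP to approach its new level, while responder-negative littermates can control for tamoxifen and tTA effects on sleep. Slow plaque formation is irrelevant to the clients.

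The losses between induction and protein are harder to dismiss. A well-tolerated tamoxifen dose need not give extensive recombination in brain. In cells that do recombine, tTA is made from the CAG promoter, with CaMKIIα determining only where the switch is thrown. The strong expression familiar from direct CaMKIIα-tTA drivers therefore cannot be assumed. A tetO transgene left inactive throughout development can also become partly silenced in neurons. These shortfalls multiply: if expressing cells account for a third of normal cortical APP, each must reach four times its usual level to double the total. An outbred background may add variation, and any tamoxifen-independent leak would erode the adult onset. Nothing in the plan measures the outcome, so correctly genotyped mice with nearly normal APP could be released indefinitely.

The main risk is inadequate expression, and the most valuable change is to make expansion conditional on a small pilot. Total cortical APP should be quantified four weeks after tamoxifen in both sexes, using an antibody that recognises mouse and transgenic APP equally, against the planned vehicle-treated and responder-negative littermates. The colony should be scaled up only if induced animals reach roughly twofold while vehicle controls stay near baseline.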